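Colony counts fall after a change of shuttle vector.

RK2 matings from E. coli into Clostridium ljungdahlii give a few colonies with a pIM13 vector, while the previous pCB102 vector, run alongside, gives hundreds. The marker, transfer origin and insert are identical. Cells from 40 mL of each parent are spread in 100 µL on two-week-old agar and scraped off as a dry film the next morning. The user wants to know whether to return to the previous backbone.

Blaming damp plates here would waste days and leave the likely cause untouched. Moisture limits transfer when cells are applied in a large volume, placed on fresh or briefly dried agar, or bagged so that the mixture stays wet. These matings ended as dry films on aged agar. They also contained plenty of cells, and the parallel vector shows that the procedure works.

Take the ordinary reading that the replicon is responsible. In this organism, pIM13 can give around a hundred times fewer colonies than pCB102, which fits the symptom.

Return to the pCB102 backbone and keep the mating conditions as they are. Collect the cells in 2–3 mL of medium, embed them in selective medium with 1.5% low-melting agarose at about 37 °C, and wait three to seven days. Check that the plasmid arrived intact by recovering it into E. coli and digesting it. If pIM13 is specifically required, verify the few existing colonies in the same way. Changing donor Dam or Dcm status is unlikely to help.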